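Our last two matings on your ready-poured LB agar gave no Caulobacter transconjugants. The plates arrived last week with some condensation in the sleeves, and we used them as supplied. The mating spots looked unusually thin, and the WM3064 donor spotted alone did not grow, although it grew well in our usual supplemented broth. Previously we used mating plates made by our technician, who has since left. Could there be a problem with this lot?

The most likely explanation is that the plates lack diaminopimelic acid (DAP), rather than that the lot is faulty. WM3064 needs DAP to build its cell wall, and standard LB agar contains none. That would account for the donor growing in your supplemented broth but not on the plates, as well as the thin spots and failed transfer. Your technician probably added it to the mating plates, so check that DAP is the supplement in your broth.

You can still use the plates you have. Aim for about 0.3 mM DAP, which for a 25 mL plate means spreading 125 µL of a sterile 60 mM stock. Let it soak in and allow a few hours for it to diffuse. Some condensation in the sleeves is normal, but wet surfaces reduce transfer, so dry the plates with their lids ajar in a flow hood for 20 to 30 minutes before spotting.

To confirm the cause, streak the donor on one supplemented and one untreated plate, with an ordinary E. coli strain such as DH5α alongside, and incubate overnight. If WM3064 grows only with DAP and the other strain grows on both, the plates are fine. If only WM3064 fails on both, try fresh DAP and a fresh donor culture. If the ordinary strain also fails, please send us the lot number and a photograph so that we can investigate.

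For the mating itself, I would use PYE agar with 0.3 mM DAP if you can, because Caulobacter tolerates the salt in LB poorly, and your technician may have been using PYE too. Wash the donor free of antibiotics, mix it with an excess of recipient, and incubate concentrated spots overnight at 30 °C. Then select on PYE with your plasmid's antibiotic and no DAP, which prevents the donor from growing. Colonies should appear in two to four days.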